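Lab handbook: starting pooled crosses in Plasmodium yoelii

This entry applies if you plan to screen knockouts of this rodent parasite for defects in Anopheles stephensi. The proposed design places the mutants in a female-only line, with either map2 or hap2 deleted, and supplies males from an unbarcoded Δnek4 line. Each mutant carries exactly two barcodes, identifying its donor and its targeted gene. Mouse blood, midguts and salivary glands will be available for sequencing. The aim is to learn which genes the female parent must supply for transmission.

Qualify the donor in mosquitoes before building a large screen. In Plasmodium berghei pools crossed to Δnek4 in Anopheles coluzzii, the Δmap2 barcode is stable in mouse blood, yet drops below half of reads and varies widely in oocysts and sporozoites. That finding does not tell us how P. yoelii behaves, but a similar drop here would pass any blood-only quality check.

1. Try Δhap2 first. It gives a working screen in the P. berghei system, which makes it the better candidate to pilot.

2. Make a pool of about 30 mutants, each at 1% or more, with few mouse passages. This limits chance loss of rare members.

3. Borrow the P. berghei recipe as a starting point. Infect mice with female pool blood and male blood mixed 2:1, both at the same 6–8% parasitemia, and feed mosquitoes at 3–4%. Use four replicates of 30–50 mosquitoes so that scatter is visible.

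4. Sample blood under drug selection 5–8 days after transfection, then midguts and glands. The P. berghei dissections fall 12 and 21 days after feeding, so adjust these to your normal P. yoelii schedule.

5. Divide donor barcode reads by all barcode reads in every sample. Expect 50%, because the donor contributes one of each mutant's two barcodes. The mosquito values matter most.

6. Count oocysts in a few midguts. A loss that removes both barcodes equally leaves the share looking normal.

7. Record unchanged genes as having no detected defect. The male's intact copy can rescue a knockout after fertilization, so such genes are not proven dispensable.

8. Decide from both measurements. With scarce oocysts, improve the infection and repeat the PCR, changing clone or donor if trouble persists. With plentiful oocysts but a low or erratic share, change donor and retest. With plentiful oocysts and a share near 50%, scale up.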